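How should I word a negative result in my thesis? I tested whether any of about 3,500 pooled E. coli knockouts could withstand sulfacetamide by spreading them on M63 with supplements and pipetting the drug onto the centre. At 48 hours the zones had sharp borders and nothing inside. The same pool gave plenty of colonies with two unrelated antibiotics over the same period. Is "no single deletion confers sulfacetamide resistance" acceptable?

That sentence would report mutants as absent when they may simply not have become visible yet. Two days is usually enough for other drug classes, which is why your other plates worked, but sulfonamide-resistant cells can stay partly inhibited and need roughly a week.

Write "inconclusive at 48 hours" for now. Rerun the sulfacetamide plates with parent-only controls and score both at seven days. This timing is a practical guide with limited evidence behind it, so track counts along the way. If nothing emerges, write "no resistance was detected after seven days under these conditions."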